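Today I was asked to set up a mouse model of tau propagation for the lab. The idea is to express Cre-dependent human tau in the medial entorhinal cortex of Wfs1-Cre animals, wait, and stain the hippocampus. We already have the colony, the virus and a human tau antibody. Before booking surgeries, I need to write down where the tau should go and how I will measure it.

My first instinct is to write "CA1", since Wfs1 neurons project there and reelin neurons supply the dentate. But that prediction holds only for dorsal injections, so I have to settle depth and destination together.

I will inject 700 nl of AAV2/6-Flex-P301L tau, at about 3 × 10^11 genome copies per ml, at AP −4.85 and ML +3.45 mm from bregma. With DV −3.3, I expect tau in CA1 and the subiculum after four weeks, with little in the dentate. With DV −3.7, I expect dentate tau and weaker CA1 labeling, without any failure of Cre. For early Alzheimer-like spread, I want −3.3.

The evidence is sparse and gives me only a direction, so I need my own calibration. I will put a Cre-dependent reporter at both depths, co-stain for Wfs1 and reelin, and follow the axons to CA1 stratum lacunosum or the dentate molecular layer. Changing age, volume or serotype means repeating this. A pan-neuronal promoter would label both pathways even dorsally.

My needle can also miss. I will classify every injection by its center and ventral extent before looking at the hippocampus, and keep dorsal and ventral animals separate throughout.

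For the readout, I need serial sagittal sections from about 0.9 to 3.2 mm lateral. A soma counts if its human tau signal is at least double that of negative neurons in the same image. Each animal's score is CA1 count divided by CA1 area, minus dentate count divided by dentate area. Dorsal scores should be positive, and ventral ones may be negative.

Lastly, is it really transfer? One-week brains should show tau mostly in entorhinal neurons. CA1 expresses Wfs1 too, so I will look for transgene RNA there by in situ hybridization. Tau in dentate somata would support transfer, because those cells lack Wfs1.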